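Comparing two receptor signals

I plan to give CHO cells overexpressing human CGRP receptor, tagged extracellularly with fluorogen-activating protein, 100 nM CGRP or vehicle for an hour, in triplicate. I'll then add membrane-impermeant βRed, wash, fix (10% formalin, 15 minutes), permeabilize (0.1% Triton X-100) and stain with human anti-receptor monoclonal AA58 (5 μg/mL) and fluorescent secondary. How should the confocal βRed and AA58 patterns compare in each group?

Your order of addition determines what each channel shows. βRed arrives after the hour of treatment and cannot cross the membrane, so it marks receptor still at the surface. AA58 arrives after permeabilization, so it can reach both surface and internal receptor.

One concern is that βRed could be carried inside before fixation. It would take several minutes of warm incubation to build up appreciable puncta, so brief or cold labelling followed by prompt fixation should keep this minor. Another is that bound CGRP or formalin could mask the AA58 epitope. Masking would need to be extensive to hide the internal pool, whereas acidic endosomes favour peptide release and your fixation is fairly mild. Some dimming is more plausible than lost staining, and the vehicle cells will show whether the epitope survives fixation.

In vehicle cells, expect both signals to outline the plasma membrane and overlap closely. AA58 may also show some internal receptor being made or recycled, particularly with overexpression. After CGRP, expect a much weaker βRed rim, while AA58 shifts from the edge into cytoplasmic and perinuclear puncta with little or no βRed. Any remaining surface receptor should carry both labels. Those AA58-positive, βRed-negative puncta, increased over vehicle, are the expected signature of internalization.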